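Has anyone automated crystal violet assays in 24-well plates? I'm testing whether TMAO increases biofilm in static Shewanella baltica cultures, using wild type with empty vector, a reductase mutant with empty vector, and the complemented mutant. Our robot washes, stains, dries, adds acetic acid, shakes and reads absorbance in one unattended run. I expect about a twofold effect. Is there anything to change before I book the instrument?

**Best answer:** Pause the robot after drying, and add plasmid-free wild type and mutant, with and without TMAO. During the pause, image the floors from below and the walls at an angle, then give each region its own score.

Anaerobic respiration may build biofilm mostly on the floor, whereas an empty vector can swell the ring at the meniscus. Shaking with acid blends them, so a large ring could bury your twofold effect. If the images show heavy or strain-dependent rings, quantify the floors from the images. Otherwise, run unattended.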